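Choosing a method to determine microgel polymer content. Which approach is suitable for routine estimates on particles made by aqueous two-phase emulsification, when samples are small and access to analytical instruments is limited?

Wet and dry weighing is the best routine method, since it needs only an analytical balance and a freeze-dryer or oven. Neither the recipe nor the phase diagram gives polymer content directly, because mixing, phase separation and swelling all affect it.

Wash the particles thoroughly to remove dextran, then exchange into water to remove salts. Pellet at a fixed speed and time, wick off free liquid, and promptly weigh 100 to 200 mg in a tared container. Dry to constant mass by freeze-drying or under vacuum at about 40 °C. Dry mass divided by wet mass gives the polymer fraction. Run triplicates if possible, aiming for at least 2 mg of solids on a 0.01 mg balance, or 10 mg on a 0.1 mg balance. If swelling depends on salt, keep the particles in buffer and subtract a dried buffer blank, as PBS contributes about 1% solids.

Liquid trapped between particles makes this an underestimate of the content within each one, so report it as pellet solids. That is usually sufficient for comparing batches. For a true particle value, estimate the trapped volume from the dilution of an excluded tracer, such as 2 MDa blue dextran.

For PEG-dextran mixtures vortexed and cured immediately, a calibration line can save sample. Pellet solids tend to rise roughly linearly with overall PEG concentration, rather than following the equilibrium PEG-rich phase, probably because mixing partly homogenises the phases. Check that this holds for your process by weighing batches spanning at least twofold in overall PEG, then fit with an intercept and interpolate.

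When there is too little to weigh, microscope measurements of diameter can track changes within a lot, since concentration varies inversely with diameter cubed if no polymer is lost.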